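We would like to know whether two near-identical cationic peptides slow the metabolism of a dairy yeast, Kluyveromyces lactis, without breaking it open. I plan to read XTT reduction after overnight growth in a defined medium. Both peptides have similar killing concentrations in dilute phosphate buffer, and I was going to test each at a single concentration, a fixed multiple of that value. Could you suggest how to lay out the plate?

A quick single-dose result could label one peptide purely destructive and the other inactive, when each might slow intact cells at a different concentration. Relatives need not lose equal potency in medium. Against dilute Candida albicans in RPMI, one cecropin D peptide inhibits by 90% at its buffer killing concentration, but its analogue takes roughly 30 times its own. Whether this extends beyond that pair and strain is unknown, so let your plate answer for your yeast.

Give each peptide its own rows of twofold dilutions, with the buffer value inside the range and lower concentrations included. Add untreated wells, and use your final medium, inoculum and overnight incubation throughout. Locate the 90% drop in XTT reduction for each, then stain matching wells below it with Sytox Orange. If activity goes straight from normal to widespread staining, test between those concentrations. Count colonies too if you need evidence of survival.

Compare the peptides at separately chosen doses that partly lower metabolism and spare most membranes, wherever those lie relative to the buffer values.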